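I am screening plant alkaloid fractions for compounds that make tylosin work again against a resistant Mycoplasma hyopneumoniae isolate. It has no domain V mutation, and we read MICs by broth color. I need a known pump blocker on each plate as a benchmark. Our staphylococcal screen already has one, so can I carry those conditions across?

Reserpine is a reasonable benchmark, but begin at 5 µg/mL. The 20 µg/mL customary for staphylococci, and even M. hominis, suppresses M. hyopneumoniae by itself. Because color reports acid from growth, your benchmark would mix toxicity with pump inhibition. The lower dose can cut some macrolide MICs several hundredfold with growth intact, although evidence beyond one laboratory lineage is lacking.

Check your isolate at about 10⁶ CFU/mL in tylosin-free broth containing 0, 5, 10 or 20 µg/mL, with solvent held constant. When the control turns, at roughly two days, accept the highest dose showing no delay. If none passes, dilute further. Verify that viable counts track the control daily through 96 hours, including in a susceptible strain. Titrate each plant fraction likewise, since it could fool the indicator in the same way.

Then score each additive as the tylosin MIC alone divided by the MIC in combination, keeping additive-only and solvent-only controls. Pursue reproducible scores of four or more, remembering that a fraction could help tylosin by routes other than blocking efflux.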